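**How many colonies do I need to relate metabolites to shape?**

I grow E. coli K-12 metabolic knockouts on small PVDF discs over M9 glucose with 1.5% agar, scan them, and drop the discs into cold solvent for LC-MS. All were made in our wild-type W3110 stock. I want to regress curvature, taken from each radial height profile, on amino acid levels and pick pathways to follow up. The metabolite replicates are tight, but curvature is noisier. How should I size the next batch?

**Accepted answer**

Fix the curvature measurement before choosing a sample size. Unless your stock has lost motility, which a soft-agar test will tell you, its cells can move on those discs. The 1.5% agar is underneath the membrane and does not pin them down. Within a day, motile cells can produce skewed colonies, each with a different outline. Averaging around the centre then mixes the edge on one side with the shoulder on another. Extra replicates will not undo that distortion, and real associations with metabolites may be lost.

Here is what I would do.

1. Knock out *fliC*, the flagellin gene, in a parent with a constitutive chromosomal fluorescent marker. Put every metabolic deletion into this background and use the ΔfliC parent as the reference. You do not need to remove phase-variable genes such as *flu* or *fimA*, and doing so might change curvature.
2. After five hours in LB, dilute cultures about 1:5,000 into M9 with 0.5% glucose. Shake for 16–22 hours at 37°C, keeping OD600 below 0.6 by back-dilution.
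3. Collect sparse single cells on sterile 0.45 µm PVDF, checking their spacing microscopically. Immediately set the discs face up on equal volumes of your agar at 37°C.
4. At 24 hours, compare the old and new parents. Look for circular borders, the same profile along different radii, and agreement between independent cultures.
5. Calculate curvature from the exterior surface, as the anoxic core can be dark. Scan and extract at a fixed age, because growth becomes linear at around 24–32 hours.
6. Use the new replicate variance and the smallest association you care about in your power calculation.

Do measure that variance yourself, as the improvement is known only from images in one setup. Your regression will describe nonflagellated colonies, so this design is unsuitable if you are after metabolic effects that act through flagella.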